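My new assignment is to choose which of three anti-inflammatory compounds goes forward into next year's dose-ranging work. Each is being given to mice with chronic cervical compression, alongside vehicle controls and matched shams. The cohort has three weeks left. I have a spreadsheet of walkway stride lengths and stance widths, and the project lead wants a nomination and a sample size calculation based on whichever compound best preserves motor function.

I should hold the nomination until I have sensory scores, swim speeds and rotarod times. A compound that saves motor capacity but raises pain sensitivity could cause guarded, short, wide-set steps. Sorting this spreadsheet might then discard our best motor candidate and size next year's experiment around a pain effect.

The remaining walkway sessions will include ten 0.4 g von Frey touches per paw, after an hour of habituation, plus three tail flicks, averaged. I cannot recover baselines, so shams must be my reference.

In the closing week I'll measure distance over time for steady, wall-free swimming at 25–30°C, which spares the paws from bearing weight. The five rotarod training days belong there too, as an earlier start might change the disease course through exercise. Three accelerating trials will give each mouse's mean.

Those two outcomes, relative to shams, will determine my choice and supply the variance for the sample size. Any hypersensitivity gets reported as a separate liability. Guarding is only a thinly supported explanation, so I'll request walkway runs with non-sedating analgesia before claiming it.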